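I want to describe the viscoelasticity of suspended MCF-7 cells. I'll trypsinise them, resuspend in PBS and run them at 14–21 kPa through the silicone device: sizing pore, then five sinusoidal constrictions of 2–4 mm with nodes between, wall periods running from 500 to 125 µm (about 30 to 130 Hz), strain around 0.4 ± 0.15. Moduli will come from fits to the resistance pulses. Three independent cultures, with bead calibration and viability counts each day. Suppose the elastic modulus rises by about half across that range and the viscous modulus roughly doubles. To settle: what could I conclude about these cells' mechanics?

Following one cell through, I see it detached, rounded up and left waiting in PBS. It loses its stress fibres and relies largely on its cortex, but that is the suspended state I want to describe. A long wait could shift its stiffness while it remains viable. However, each cell meets all five frequencies in quick succession, so such drift would mainly spread the absolute values without creating a frequency trend.

Next comes the squeezing. A 500 µm period at 30 Hz implies about 15 mm/s, so each constriction lasts roughly 0.15 to 0.25 seconds and the whole passage about a second. The cell may not recover fully in the nodes, so could its history masquerade as frequency dependence? Active reinforcement generally takes many seconds to minutes, which is too slow. Passive relaxation and disruption of the cytoskeleton are quicker, but tend to soften it, opposing the elastic rise. They could alter the slopes somewhat, which reversed flow would reveal, but are unlikely to create the pattern.

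Over this 4.3-fold frequency range, the changes correspond to rough power-law exponents of 0.3 for the elastic modulus and 0.5 for the viscous modulus, both reasonable for cells.

I would conclude that suspended MCF-7 cells are viscoelastic, stiffening with faster deformation and becoming relatively more dissipative, with the viscous-to-elastic ratio rising by about a third between 30 and 130 Hz. I would report these as effective whole-cell moduli at a strain near 0.4. They are consistent with power-law rheology, although the range is too narrow to establish a unique model.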